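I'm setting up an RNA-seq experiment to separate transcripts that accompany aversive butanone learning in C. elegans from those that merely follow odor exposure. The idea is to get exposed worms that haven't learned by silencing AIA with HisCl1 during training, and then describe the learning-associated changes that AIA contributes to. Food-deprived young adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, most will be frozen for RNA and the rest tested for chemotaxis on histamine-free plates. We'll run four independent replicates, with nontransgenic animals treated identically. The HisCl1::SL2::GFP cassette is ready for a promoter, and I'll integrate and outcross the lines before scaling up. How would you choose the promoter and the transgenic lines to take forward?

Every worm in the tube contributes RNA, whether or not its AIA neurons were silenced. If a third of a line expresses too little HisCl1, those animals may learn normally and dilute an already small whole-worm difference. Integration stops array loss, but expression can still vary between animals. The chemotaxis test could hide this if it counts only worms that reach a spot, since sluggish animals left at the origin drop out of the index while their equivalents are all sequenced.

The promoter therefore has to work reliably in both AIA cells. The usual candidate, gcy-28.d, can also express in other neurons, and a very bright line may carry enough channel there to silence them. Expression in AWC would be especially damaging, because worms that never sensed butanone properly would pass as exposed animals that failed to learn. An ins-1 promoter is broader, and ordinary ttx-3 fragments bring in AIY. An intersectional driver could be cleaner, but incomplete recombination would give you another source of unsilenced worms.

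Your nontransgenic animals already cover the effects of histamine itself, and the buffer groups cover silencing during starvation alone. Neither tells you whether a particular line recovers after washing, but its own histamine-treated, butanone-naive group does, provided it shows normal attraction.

There is another way to fill the tube with learners. What if both AIAs are silent and the worm learns anyway? AWC feeds several interneurons in parallel, so AIA could contribute while others cover for its loss. Choosing only the cleanest lines risks discarding the ones that give you the comparison you need. It is safer to obtain the learning block first and then test AIA's part in it.

Use gcy-28.d and retain lines with consistent expression in both AIAs, including those that label additional neurons other than AWC. After outcrossing, run your four conditions, counting worms at the origin too. Choose two integrants that learn without histamine, remain attracted after training with it, and show normal naive attraction after washing.

Then express sense and antisense HisCl1 RNA from a second promoter that overlaps the first in AIA, using a matching GFP knockdown to check that the effect stays local. If sparing AIA restores learning on histamine, sequence the parent lines and describe the changes as depending on a set of neurons that includes AIA.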